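The tumour is no smaller, so the drug did nothing: that would be my hasty reading. Yet in mice on fish oil, a lipid-metabolism inhibitor can thin out the cancer cells while bulk persists, probably held up by fluid and dead tissue.

I've also been reading about arginine-rich histone, a protein preparation customarily dosed as though it were all histone H3. Its relatives copurify and can dominate, so a milligram of powder may contain little H3. Both times, measuring everything present inflates the one thing wanted.

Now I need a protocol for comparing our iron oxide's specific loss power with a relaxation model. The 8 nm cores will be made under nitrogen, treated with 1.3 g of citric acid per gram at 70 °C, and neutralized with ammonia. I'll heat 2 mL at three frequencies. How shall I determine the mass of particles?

Total iron would be my tumour volume, or my milligram of powder. The model describes intact cores, whereas the assay would add in the complexes and sub-3 nm remnants left by citric acid etching. Those barely heat and could easily be half the iron, so I might reject a sound model for predicting twice what I find.

Like someone counting only living cancer cells, I need a selective measurement, and mine is spontaneous magnetization. I'll freeze some final fluid, sweep to 5 T, subtract the diamagnetism and use the high-field line's intercept, since the top reading includes paramagnetic iron. Dividing by 50 A·m²/kg, provided the treated cores remain 7–8 nm, gives the magnetic oxide mass for normalizing. Total iron will serve only to cross-check it.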